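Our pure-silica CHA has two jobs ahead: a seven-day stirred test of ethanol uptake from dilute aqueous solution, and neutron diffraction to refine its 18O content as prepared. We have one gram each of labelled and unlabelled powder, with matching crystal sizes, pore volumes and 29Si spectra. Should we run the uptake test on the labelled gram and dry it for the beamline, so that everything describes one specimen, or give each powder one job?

The usual objection to splitting the work is that the powders might adsorb differently, but your matching characterisation makes them reasonable substitutes.

What concerns me is reusing a specimen after a step that is assumed to leave it untouched. Recovering the same structure doesn't mean recovering the same atoms. When a material's bonds keep opening and closing in a liquid that shares one of its elements, its isotope ratio moves towards the liquid's, and removing the liquid doesn't move it back.

Your ethanol solution is mostly ordinary water, whose oxygen can take the place of the framework's 18O. The neutron refinement would then underestimate the enrichment as prepared, and you would have spent both the sample and the beamtime. A reassuring X-ray pattern beforehand would tell you nothing about this.

Give each powder one job. Pure-silica CHA exchanges oxygen with liquid water at room temperature, however hydrophobic and low in silanols it is. In plain water, a week of stirring replaces roughly 40–50%, so you could lose nearly half the label. That size is inferred from uptake, and ethanol may alter it. Use the unlabelled gram for the solution work, and keep the labelled gram sealed and dry until it reaches the beamline. If it must ever be wetted, first treat a small portion with the same solution, duration, agitation and drying, and measure its isotope content directly.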